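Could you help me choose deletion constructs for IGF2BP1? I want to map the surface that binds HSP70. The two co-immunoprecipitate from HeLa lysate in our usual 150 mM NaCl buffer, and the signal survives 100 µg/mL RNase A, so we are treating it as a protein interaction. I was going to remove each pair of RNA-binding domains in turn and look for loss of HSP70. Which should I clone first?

Hold the cloning until you know there is a protein interface to map. Compact mRNA-protein particles can keep their RNA intact through your digestion. If HSP70 is attached through such RNA, any deletion that weakens RNA binding could masquerade as its docking site.

Start with the full-length bait. Bring pairs of lysate aliquots to 150, 450 and 600 mM NaCl, then add 100 µg/mL RNase A to one of each pair and buffer to the other. The salt must be present while the enzyme works, because it appears to loosen the particles. Incubate, precipitate and wash them identically, and check surviving RNA, since salt affects the enzyme too.

Across about four independent experiments, divide HSP70/bait with RNase by HSP70/bait without it at each concentration. Favor the highest salt at which the control still holds HSP70. If the ratio falls there, your deletions would probably map RNA binding. If it stays near one throughout, mapping is reasonable, although the contact may be indirect. If salt alone removes HSP70, try an intermediate concentration. How many baits show this protection is unknown.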